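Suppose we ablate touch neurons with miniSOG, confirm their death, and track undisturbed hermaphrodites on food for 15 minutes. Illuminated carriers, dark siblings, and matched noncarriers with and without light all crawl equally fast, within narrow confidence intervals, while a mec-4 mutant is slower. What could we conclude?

This null rests on a control that has itself been modified, and a control that mimics the treatment conceals its effect. Drug solvents can do this in infected mice by easing the disease on their own. Likewise, miniSOG in touch neurons can slow worms without light, leaving both sibling groups defective. Laboratories differ on this, so each line needs checking against noncarriers.

Here that check is already in hand. Concealment requires slow dark carriers, and these keep pace with transgene-free worms. Light alone does nothing, and the mutant shows that the assay detects slowing. Use the ordinary sibling comparison, and report that ablation causes no appreciable slowing under these conditions, giving the confidence interval.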